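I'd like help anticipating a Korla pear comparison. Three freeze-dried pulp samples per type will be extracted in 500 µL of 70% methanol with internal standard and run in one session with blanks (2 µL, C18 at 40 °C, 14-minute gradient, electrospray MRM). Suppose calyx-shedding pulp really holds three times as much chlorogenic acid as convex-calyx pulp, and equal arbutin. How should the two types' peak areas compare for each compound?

Within the detector's linear range, MRM peak area is proportional to the amount of a given compound injected. Both types are pear pulp extracted in the same way, so at equal dry mass their recovery and ionisation should be similar.

Could drift between injections distort the comparison? Six samples on a 14-minute gradient take roughly two to three hours with blanks and re-equilibration. Sensitivity typically moves by a few percent to perhaps ten percent over that time, and the internal standard corrects much of that. It is far too little to erase a threefold difference or create a comparable one. Retention times should barely move with the column held at 40 °C, and a small shift does not alter the integrated area.

Expect the chlorogenic acid peak area to be about three times as large in calyx-shedding pulp as in convex-calyx pulp, and the arbutin areas to be about equal, with ordinary scatter among the three replicates.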